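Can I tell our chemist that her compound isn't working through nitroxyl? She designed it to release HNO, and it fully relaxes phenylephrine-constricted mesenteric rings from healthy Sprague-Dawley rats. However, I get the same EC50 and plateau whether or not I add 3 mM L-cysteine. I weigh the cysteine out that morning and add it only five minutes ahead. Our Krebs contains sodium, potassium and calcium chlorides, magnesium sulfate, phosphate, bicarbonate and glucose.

Not yet, because your recipe lacks a chelator. Under those conditions, even fresh cysteine can leave a known HNO donor uninhibited, so your matching curves settle nothing. EDTA brings the inhibition back.

Put about 26 µM EDTA in all your Krebs and rerun her compound beside Angeli's salt, each with and without cysteine. The evidence for this fix is narrow, so trust a negative only if Angeli's salt is inhibited. If her compound's EC50 rises or its plateau falls, that favours HNO, although cysteine is not selective enough to prove it.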